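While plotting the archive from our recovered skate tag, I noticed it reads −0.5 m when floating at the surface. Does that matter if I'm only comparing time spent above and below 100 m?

No, half a metre is fine for that comparison. A small surface offset is normal for these pressure sensors, and on many tags it is only about one step of the depth resolution.

If you want to tidy it up, add 0.5 m to every reading, since the tag is reading slightly shallow. Left uncorrected, your 100 m boundary effectively sits at 100.5 m. That would only matter if the skate spent long periods resting on the bottom at almost exactly that depth, in which case the tide could move it between categories too. You can check in a minute by calculating the split at 99, 100 and 101 m. If the percentages barely change, carry on, and if they shift noticeably, report the range.

Do trim off the time before release, the initial descent and everything after the tag detached, because days spent floating would inflate your shallow total far more than the offset could. One sentence in the methods giving the offset and whether you corrected it is enough.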